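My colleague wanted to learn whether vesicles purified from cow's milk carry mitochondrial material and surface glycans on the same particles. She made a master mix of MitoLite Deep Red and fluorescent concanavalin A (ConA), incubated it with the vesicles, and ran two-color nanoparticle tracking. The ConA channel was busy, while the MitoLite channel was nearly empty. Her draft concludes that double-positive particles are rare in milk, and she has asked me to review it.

The master mix could explain that empty channel. ConA can almost eliminate MitoLite detection when both arrive together, even though they label different things.

She should repeat the experiment with MitoLite alone for a trial period of one hour, then add ConA without washing and read at roughly two hours overall. Milk vesicles may behave differently from other sources, so matched single stains are essential. For each color, she should divide the dual-stained positive fraction (fluorescent over scatter concentration) by the single-stained fraction. A ratio far below one points to staining interference and would undermine her conclusion.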